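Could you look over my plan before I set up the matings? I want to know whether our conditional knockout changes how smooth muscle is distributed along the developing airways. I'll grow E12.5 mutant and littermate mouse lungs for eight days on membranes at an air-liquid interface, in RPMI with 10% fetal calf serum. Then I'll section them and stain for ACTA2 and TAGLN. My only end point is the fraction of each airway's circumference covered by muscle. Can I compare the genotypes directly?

Your whole readout rests on ACTA2 and TAGLN, and both still look much as they do in vivo after this kind of culture. That makes a direct comparison reasonable.

Week-old lung explants become misleading when the end point depends on WT1 or ALDH1A2 for mesothelium, or on KDR for endothelium. Judging from images that haven't been quantified, those three fail to reproduce their in vivo patterns even in controls, so odd staining can be mistaken for a mutant defect. You are using none of them, and you don't need to identify the mesothelium to measure muscle around an airway.

Grow mutants and littermate controls side by side, using several litters. Fix and section them identically, and stain them in one run with your normal staining controls. Code the slides, then measure coverage at comparable airway levels, since proximal and distal airways normally differ. Average the measurements within each lung so that each embryo counts once.

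Go ahead as planned, and read a consistent difference between genotypes as a change in smooth muscle distribution in the explants.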